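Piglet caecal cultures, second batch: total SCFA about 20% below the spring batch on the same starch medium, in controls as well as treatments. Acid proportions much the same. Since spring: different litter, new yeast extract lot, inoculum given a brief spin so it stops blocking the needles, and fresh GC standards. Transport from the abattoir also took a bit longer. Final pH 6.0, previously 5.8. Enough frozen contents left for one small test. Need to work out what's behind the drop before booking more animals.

My best bet is the spin, which would remove particle-bound starch degraders along with residual digesta that feeds controls and treatments alike. The higher final pH suggests that I really have less acid, so the GC standards are unlikely to be the whole story.

My suspects, in order, are these:

1. The spin thinned the inoculum. I'd replace it with straining through cheesecloth and use wider needles, or pipette into open tubes under anaerobic gas.
2. The new yeast extract supports less fermentation, which would also affect every bottle. The fix is to reserve one proven lot for the study.
3. The litter or longer transport gave me weaker material. I'd pool several piglets, match age and diet, and carry contents in full, sealed containers with a fixed time limit.
4. The new standards are too concentrated. Checking them against an independent mix, or rerunning a stored spring supernatant, costs no inoculum, so I'll do that first.

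I'll also compare the existing data in mM. A similar absolute drop in controls and treatments suggests lost background substrate, so blank-corrected results may still agree. A larger drop with starch suggests less activity.

For the test, I'll thaw the contents once, anaerobically, make one slurry, and spin half exactly as before. Crossing spun and unspun with old and new yeast extract in triplicate takes twelve 10 mL cultures. I'll measure SCFA and pH at zero, about 8 hours and the usual endpoint, since the early sample helps separate slower fermentation from lower yield. If material is short or the old lot is gone, I'll just compare spun with unspun.

Freezing changes activity, so only comparisons within this test count. If either change recovers most of the 20%, I'll adopt it and book the animals. If neither does and the standards check out, litter or transport is left as the likely cause, and I'll book one small collection, splitting it between immediate and delayed processing.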